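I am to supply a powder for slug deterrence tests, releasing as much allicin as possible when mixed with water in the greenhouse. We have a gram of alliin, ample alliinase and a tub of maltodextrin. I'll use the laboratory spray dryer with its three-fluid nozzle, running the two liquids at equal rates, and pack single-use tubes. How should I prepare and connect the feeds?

For a moment, every droplet will be a tiny reaction vessel. Its exterior solidifies soonest, probably trapping large molecules, while small ones slip inward. Any catalyst in the interior is then likely to receive substrate while still wet enough to use it.

Alliinase in the core would thus eat into my scarce alliin. That layout cuts allicin yield by over a fifth, which could make a useful deterrent look feeble. The protection would buy little, as this enzyme tolerates gentle drying in maltodextrin.

So alliin goes to the inner channel and alliinase to the outer. I'll make both feeds in 3% maltodextrin, with alliin at 2% of total carrier and enzyme at a tenth of that. Each will run at 2.5 mL/min, with the inlet at 120 °C and the outlet at most 50 °C. Before sealing the tubes, I'll check that an hour in water gives as much allicin as an equivalent mixture of separately dried powders.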